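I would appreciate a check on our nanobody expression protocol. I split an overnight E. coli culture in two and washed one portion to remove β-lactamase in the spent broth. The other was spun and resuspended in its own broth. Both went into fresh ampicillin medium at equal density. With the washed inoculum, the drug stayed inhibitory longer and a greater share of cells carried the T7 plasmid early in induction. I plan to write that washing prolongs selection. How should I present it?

Your explanation fits. Had you reduced the amount of β-lactamase each cell makes, a lighter production burden could explain the retention, and you would need a drug-free comparison. You used two portions of the same overnight culture and removed enzyme that had already been made, leaving the expression cassette unchanged.

Plot the carrier fraction, calculated as selective-plate counts over plain-plate counts, for both inocula. Underneath, plot ampicillin concentration with the host's inhibitory threshold marked. Then state that washing prolonged selection and improved retention over the interval measured.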